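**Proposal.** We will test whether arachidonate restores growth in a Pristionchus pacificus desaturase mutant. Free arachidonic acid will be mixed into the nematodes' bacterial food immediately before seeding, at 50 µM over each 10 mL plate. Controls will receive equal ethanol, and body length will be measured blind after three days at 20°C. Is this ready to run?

**Review.** Solvent effects would be the usual objection, but your matched controls cover them. My concern is that the treatment must pass through membranes before it can register. Shielded targets tend to read as missing or unresponsive. Acid extraction can miss nearly all of a peptide released by leaky E. coli, probably because membrane vesicles enclose it. Your worms' tissues may likewise see little supplement, and you would take their continued shortness to mean that arachidonate is irrelevant.

With this feeding method, the free acid fails to reduce dauer arrest in deficient C. elegans at 50 µM, whereas the methyl ester works, presumably by penetrating better. Whether Pristionchus behaves similarly needs checking. Please add a methyl arachidonate arm, using 5 µL of 100 mM ethanol stock per plate, and assay washed animals for the lipid before reporting any failure to rescue.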